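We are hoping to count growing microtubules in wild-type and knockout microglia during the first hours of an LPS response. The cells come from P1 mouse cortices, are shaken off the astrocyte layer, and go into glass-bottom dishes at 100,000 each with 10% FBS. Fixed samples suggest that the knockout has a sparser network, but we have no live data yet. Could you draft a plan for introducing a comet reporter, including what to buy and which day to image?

The detail that matters is that these are neonatal mouse shake-off cells growing in serum. Such cultures are readily transduced by standard AAV-DJ and express within two days. General advice about microglia would send you toward mRNA, or an evolved capsid and up to a week's wait, roughly three times longer than you need.

Buy a single-stranded AAV-DJ vector in which CBh drives a plus-tip-binding peptide fused to eGFP.

On Monday, seed both genotypes on glass coated with collagen IV, using DMEM, 10% FBS and 10 ng/mL CSF-1. Everything should be finished by Friday.

On Tuesday, transduce at 5 × 10^4 vector genomes per cell. The volume is cell number × MOI ÷ titer, which for your dishes means 2 µL if the stock contains 2.5 × 10^12 genomes/mL.

On Thursday, collect five-minute baseline movies. Cells should look uniformly dim. That is good for resolving comets, so resist increasing the dose for a brighter picture. Add LPS at 5 µg/mL and keep sampling. Use the wild type to confirm responsiveness, looking for more outward growth after roughly one hour and the most tracks near four hours.

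Before committing knockout litters, make two checks, because this approach rests on a single group's work and others have had mixed outcomes. First, bracket the dose threefold in each direction, score how many cells fluoresce, and adopt the lowest dose with individually trackable comets. Repeat this whenever the lot changes. Second, measure Il1b, Ptgs2 and Nos2 by qPCR in untreated, vector-only and LPS-treated dishes. Vector alone should resemble untreated, though that does not rule out subtler changes such as interferon signaling.

Keep specialized capsids and mRNA in reserve for a failed pilot, or for a move to slices, live animals, or adult, human or serum-free cultures.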